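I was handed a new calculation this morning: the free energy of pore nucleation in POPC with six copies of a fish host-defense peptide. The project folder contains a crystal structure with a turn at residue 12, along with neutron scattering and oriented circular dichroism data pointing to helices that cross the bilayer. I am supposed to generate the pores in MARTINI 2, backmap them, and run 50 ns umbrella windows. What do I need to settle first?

Ordinarily I would let the crystal structure set the secondary structure, but that would leave residue 12 without helical dihedral restraints. One loose residue is enough for a peptide to double over as it enters the pore. Undoing that can take microseconds even in MARTINI, so my 50 ns windows would simply inherit the U shapes. I could overshoot the nucleation cost by tens of kJ/mol and see no drift to warn me.

So I will mark the entire chain as helical. Our membrane data describe the state I care about, and nothing suggests a sharp bend inside pores. The atomistic peptide will be free to kink anyway.

I need a tally of spanning and doubled-over copies before and after backmapping, in each of three independent preparations. I should also see the tilts settle and the profile flatten where lining starts.

This choice rests on little evidence, and other groups have had mixed outcomes. I will request time for a separately reported hinged run, remembering that the lower answer is not automatically right.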